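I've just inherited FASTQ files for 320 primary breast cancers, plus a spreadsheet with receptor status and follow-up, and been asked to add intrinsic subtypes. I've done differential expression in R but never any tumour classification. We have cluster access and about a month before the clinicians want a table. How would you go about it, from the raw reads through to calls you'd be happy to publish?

I'd use PAM50, allowing about two weeks. Run nf-core/rnaseq with STAR and Salmon against GRCh38, review MultiQC, and check for batch effects by PCA. Import with tximport and calculate TMM-normalised log2 CPM.

Classify with genefu, checking that all 50 genes match (CDCA1, KNTC2 and ORC6L are now NUF2, NDC80 and ORC6). Centring matters most, because an ER-positive majority skews calls. Subtract gene medians calculated from equal numbers of ER-positive and ER-negative cases, and disable further scaling. Tumours nearly tied between centroids can flip with the subset chosen. To stabilise them, average each gene within each preliminary subtype using all 320, then average those means equally, omitting normal-like if scarce. Subtract this reference from the original log2 values and reclassify. If you have few ER-negatives, use AIMS, which needs no centring.

Before publishing, confirm that basal-like cases are mostly triple-negative and luminals ER-positive, with luminal B more proliferative. Repeat both passes from about ten random centring subsets to identify unstable calls.

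Report each subtype with its correlation and margin over the runner-up, flagging normal-like calls for possible low cellularity.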